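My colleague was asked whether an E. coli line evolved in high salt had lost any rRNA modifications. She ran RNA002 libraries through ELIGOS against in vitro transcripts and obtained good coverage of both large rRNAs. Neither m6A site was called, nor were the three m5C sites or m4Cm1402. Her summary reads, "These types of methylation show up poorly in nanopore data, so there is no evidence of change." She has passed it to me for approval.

The summary needs revision because it dismisses A2030 along with its chemical class. Each absence has to be weighed against that position's behaviour in wild type. This pipeline usually misses m6A1618, the m5C sites and m4Cm1402, which should be reported as undetermined. It usually finds m6A2030, making reduced methylation by RlmJ a real possibility here.

That pattern has not been uniform across laboratories, so she should test it by processing the ancestor identically. She can start with an odds ratio of at least 2.5 and an adjusted P of at most 0.00001, tune on known ancestral sites, and search five bases either side of each.

If the ancestor shows A2030, she should then compare error rates there. An evolved rate resembling the transcript's supports loss, one between the controls suggests partial methylation, and one resembling the ancestor's points to the cutoff. A real drop warrants sequencing rlmJ and its promoter, followed by the site-specific SELECT assay, ideally with knockout and complemented controls. Meanwhile, the summary should list one candidate loss or reduction.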